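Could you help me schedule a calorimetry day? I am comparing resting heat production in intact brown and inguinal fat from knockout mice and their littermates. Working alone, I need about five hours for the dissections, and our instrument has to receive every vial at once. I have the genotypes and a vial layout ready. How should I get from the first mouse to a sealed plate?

Set up a 37 °C incubator near your bench, because the temperature of the waiting tissue matters most. An ice bucket seems safer, but it depresses basal heat in both depots, and brief rewarming cannot be trusted to restore it. Even in the mitochondrial buffer BIOPS, iced brown fat can lose about half.

1. Prewarm high-glucose DMEM supplemented with HEPES, stabilized glutamine and 1% bovine serum albumin.
2. Alternate genotypes, cutting 4–22 mg of brown fat and 40–175 mg from a consistent inguinal region.
3. Submerge each piece at once and keep it at 37 °C for six hours at most.
4. Finish with comparable mice just before loading, to provide fresh references.
5. Weigh the pieces, load them in assay DMEM at equal total volume, seal, and equilibrate for about 45 minutes.
6. Subtract medium-only blanks and compare heat per gram over one window before the cumulative curves level off.

Small losses during warm holding have not been ruled out. Check each depot's held-to-fresh basal ratio and its confidence interval before interpreting genotype.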